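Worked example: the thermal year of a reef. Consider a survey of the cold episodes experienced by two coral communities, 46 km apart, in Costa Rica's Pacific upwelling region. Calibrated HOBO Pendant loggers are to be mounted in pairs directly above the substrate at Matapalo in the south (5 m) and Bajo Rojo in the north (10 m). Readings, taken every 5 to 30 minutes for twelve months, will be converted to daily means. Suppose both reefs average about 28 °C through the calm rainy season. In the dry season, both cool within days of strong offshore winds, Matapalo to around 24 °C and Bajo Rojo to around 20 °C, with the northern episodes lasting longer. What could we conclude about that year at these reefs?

Both reefs had a warm rainy season and a dry season interrupted by cold episodes consistent with wind-driven upwelling, and the Bajo Rojo community experienced the stronger and longer cooling. From a shared baseline of about 28 °C, it cooled by roughly 8 °C, compared with 4 °C at Matapalo.

The timing supports the upwelling explanation. Strong offshore winds push surface water away from the coast and mix the water column, bringing up cold water from the region's shallow thermocline. Cooling of several degrees within days of those winds, at two sites 46 km apart, is what that process should produce.

The measurements can easily resolve the contrast. Pendant loggers are accurate to roughly 0.5 °C, far less than the 4 °C gap, and pairing would reveal a unit that drifted or failed. Even the slowest sampling gives 48 readings a day, plenty for daily means that describe episodes lasting days.

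Does it matter that the northern loggers sit 5 m deeper? Rising cold water reaches deeper sites sooner and lingers there, so depth may well contribute to the difference. That would matter if we were estimating how upwelling strength changes from south to north. Our question, however, is what the two communities experienced, and each pair of loggers sits where its corals live. Any extra cold due to depth is part of their real exposure, so the comparison needs no correction.

For that year, then, two reefs with nearly identical rainy-season temperatures had distinctly different dry seasons. The corals at Bajo Rojo faced about twice the temperature drop, stayed cold for longer, and accumulated substantially more cold exposure than those at Matapalo.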